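Calcium imaging is used to find out whether mutants of the force-sensing channel PIEZO1 still respond to the drug Yoda1. It examines resting channels, however. A mutant that gives no signal can respond fully to the drug during stretch, possibly because force exposes a second binding site.

Immunologists meet a similar difficulty. Stimulating an RNA sensor in the endosomes of HeLa cells kills few of them. Once another sensor halts protein synthesis, a short-lived death inhibitor runs down and the first signal turns lethal. Each isolated assay lacks the condition that brings out the effect.

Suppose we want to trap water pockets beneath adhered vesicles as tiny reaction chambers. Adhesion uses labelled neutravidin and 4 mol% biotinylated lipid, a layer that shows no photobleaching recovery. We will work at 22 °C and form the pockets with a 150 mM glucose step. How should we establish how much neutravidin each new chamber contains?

The only information on mobility comes from an undisturbed system, while the question concerns a loaded one. Responses that need a push are invisible until it arrives. Bleaching corresponds to calcium imaging or the lone stimulus, and pocket pressure to stretch or the second sensor, although the mechanisms differ. Multiplying the starting protein density by pocket area would thus overestimate the contents.

Blisters are known to drive these bonds away intact, because stretching moves them much more strongly than thermal motion does. Even this crowded layer yields, giving small, essentially linker-free chambers near the edge. Measure their contents directly, recording lipid and neutravidin in separate channels from the first seconds. Confirm that each dome lies over a dark hole, then sum background-subtracted linker intensity across the adhered area. A steady sum supports displacement, while loss beyond photobleaching suggests breakage.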